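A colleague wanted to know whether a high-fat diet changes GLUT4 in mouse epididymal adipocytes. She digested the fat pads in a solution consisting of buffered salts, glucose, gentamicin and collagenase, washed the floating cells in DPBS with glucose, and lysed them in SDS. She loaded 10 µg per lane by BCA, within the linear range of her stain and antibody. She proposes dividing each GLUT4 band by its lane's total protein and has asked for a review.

Her analysis is sound. Total protein becomes misleading when adipocytes are isolated in bovine serum albumin, which can survive repeated washing, count as sample protein and attract antibody just above GLUT4. Her digestion solution and washes contained no albumin, however, so there was none to carry over, and her 10 µg can be taken as cellular protein.

She should proceed as proposed: subtract background, divide each GLUT4 band by the total protein signal in its lane, and compare those ratios between diets, treating each mouse as one replicate.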